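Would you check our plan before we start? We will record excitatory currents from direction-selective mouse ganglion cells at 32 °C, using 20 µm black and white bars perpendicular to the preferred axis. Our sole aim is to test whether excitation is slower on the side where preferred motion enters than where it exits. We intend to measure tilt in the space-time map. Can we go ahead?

Yes, although the design resembles one that can mislead. You are recording a sum of overlapping inputs, and addition obscures the features of individual contributors. In simulations, inputs that differ only in size, orientation or surround can produce substantial direction selectivity without a distinctive postsynaptic map. Someone searching for every source of tuning could therefore miss one.

Your question, however, is confined to a kinetic gradient. Slow responses on one side and fast ones on the other survive summation as tilt, so postsynaptic mapping is adequate.

Choose an update interval between 20 and 200 ms from pilot responses, and record until the two halves of your data give matching maps. Then compare response timing from the entry side to the exit side, as planned.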